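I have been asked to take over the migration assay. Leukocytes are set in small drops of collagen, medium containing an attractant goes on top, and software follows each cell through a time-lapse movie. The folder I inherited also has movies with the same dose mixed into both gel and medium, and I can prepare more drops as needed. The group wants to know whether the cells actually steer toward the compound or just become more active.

I should use the equal-dose drops to measure speed, and assess steering with attractant-free and reversed drops. My instinct was to subtract the equal-dose outward movement, but I only know what was pipetted in, and cells sense what remains free. If collagen holds some back, that control has a faint gradient in the test direction. I would be subtracting part of my answer, perhaps a tenth of a strong response or half of a weak one.

So I need four matched preparations per donor: attractant outside, nowhere, on both sides and inside. I'll embed stationary beads and keep one frame interval. Very short intervals turn jitter into speed, while long ones hide turns. A pilot will fix my analysis window, since the response may be fading after ten minutes.

For each frame, I'll average the change in distance from the drop's center and divide by the interval to get v. Mean step length over that interval gives s, and v/s is the index.

Provided v(nowhere) sits near zero, chemotaxis is v(outside) − v(nowhere), with a confidence interval over donors. Chemokinesis is s(both) − s(nowhere). Attractant placed inside should make v negative, though I can't expect a mirror image from cells exposed since mixing.

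Resting cells hardly move, so could an artifact of crawling slip past me? I'll spin stimulated tracks through random angles around their starting points, staying clear of the rim, and see whether the real v beats that distribution.

Finally, I'll list v(both) by itself. If it is positive, subtracting it gives a cautious estimate that cannot rule out steering. If it is zero, subtraction is fine. The drift has only been seen in one system, and adsorption is a guess alongside consumption and edge effects, so I need my own measurement.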